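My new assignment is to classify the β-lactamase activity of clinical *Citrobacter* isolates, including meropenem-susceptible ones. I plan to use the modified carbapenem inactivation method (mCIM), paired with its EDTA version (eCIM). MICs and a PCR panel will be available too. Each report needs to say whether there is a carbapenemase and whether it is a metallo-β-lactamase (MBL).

I need a rule for double positives that lack an MBL gene. Reading straight from the chart would mislabel some *C. sedlakii* with extra SED-1 gene copies. At this cell density, feeble serine activity can use up the meropenem, and EDTA can enlarge the zone for reasons still unresolved.

Could I just dismiss the susceptible, PCR-negative ones? No, an IMP-27 producer can look like that too, even down to ceftazidime-avibactam susceptibility.

So I need a second inhibitor. I'll put imipenem and imipenem-relebactam disks into separate 2 mL broths, each with a 1 µL loopful, hold them four hours at 35°C, and plate as usual. Lacking an established cutoff, I'll compare with KPC, NDM and carbapenemase-negative strains. Even a partly restored zone points toward a serine enzyme, without excluding KPC. Absent or doubtful recovery, or any remaining carbapenemase question, means sequencing.

These reports will go out as "class unconfirmed." Precautions will stay until I have evidence against an MBL and have excluded true serine carbapenemases.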